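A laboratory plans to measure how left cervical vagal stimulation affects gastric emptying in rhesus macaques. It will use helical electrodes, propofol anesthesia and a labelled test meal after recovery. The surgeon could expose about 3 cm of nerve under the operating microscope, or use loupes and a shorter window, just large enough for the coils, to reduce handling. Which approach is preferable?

The approaches differ in how much they reveal about what the device will encircle. Through a small window, two structures that have joined look like one. Anything wrapped around them can act on both, and the outcome is then assigned to the one the operator meant to find.

In this species, the vagus usually has the sympathetic trunk for a close companion, and the two sometimes merge partway along the neck. A short exposure could conceal the junction. Stimulating both can reverse the cardiac response from slowing to acceleration, although the evidence for this is sparse. The consequence for the stomach is uncertain, but any change in emptying could no longer be confidently called vagal.

The longer exposure is therefore preferable, provided that it is used to separate the trunk. The surgeon traces the trunk from end to end, suspecting fusion if none is visible. A distinct trunk is dissected away. A merged one requires delicate opening of the shared epineurium, despite the usual rule of preserving it, with the fascicles spared. Both contacts and the anchor must exclude the trunk.

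Placement is then tested during spontaneous breathing, using 30-second trains at 30 Hz with at least 30 seconds of rest on either side. At around 1 mA, respiratory rate typically halves while heart rate falls only slightly. Tachycardia calls for a search for enclosed sympathetic tissue, followed by reseating and another test.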